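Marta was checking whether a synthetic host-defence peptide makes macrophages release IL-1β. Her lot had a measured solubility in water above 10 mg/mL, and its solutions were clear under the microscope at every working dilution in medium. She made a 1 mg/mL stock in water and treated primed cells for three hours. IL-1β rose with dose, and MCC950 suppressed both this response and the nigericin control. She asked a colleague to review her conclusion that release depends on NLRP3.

Marta's reading is sound. Water misleads when a hydrophobic peptide, such as candidalysin, stays in microparticles that mask its potency and can activate NLRP3 after being engulfed. Such peptides call for neat DMSO and a fresh titration, although laboratories disagree about the effect and you should check it in your own system. Marta's peptide demonstrably dissolves, with her stock far below its solubility limit and no particles in her dilutions. She should keep using water, finish her usual replicates, and report that the inhibitor data support NLRP3 dependence in these cells.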